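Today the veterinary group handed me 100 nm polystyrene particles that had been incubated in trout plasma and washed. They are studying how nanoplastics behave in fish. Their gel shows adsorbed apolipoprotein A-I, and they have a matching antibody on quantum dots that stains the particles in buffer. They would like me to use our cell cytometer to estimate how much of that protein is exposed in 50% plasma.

The gel tells me that the protein is present, but I need to know whether it is reachable with plasma around it. I should plan for just 5–20% of the buffer fluorescence, even after depleting the free protein, probably because weakly held proteins get in the way. A buffer count could be ten to twenty times too generous. Those figures come from a narrow evidence base, so I must check them for trout.

First I need a signal. These particles would vanish into noise one at a time, so I will start at 10¹²/mL and increase until their combined side scatter stands clear. Probe in particle-free medium will set my threshold. After that, concentration, flow and detector settings stay fixed, and a twentieth of the buffer signal must still be measurable.

Next I will run two probe series, one in buffer and one in depleted 50% plasma. The standard incubation is an hour at 37 °C with agitation, which I should flag as warm for trout. I will read both unwashed, subtract background and fit F = Fmax·cʰ/(Kʰ + cʰ). Here c is probe concentration, K gives half saturation and h is the slope. The two Fmax values are my comparison.

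For counts, I will measure washed, labelled particles by cytometry and fluorimetry against dots from the same batch. Assuming roughly one antibody each, saturating dots per particle estimate exposed epitopes.

How will I explain a drop? One aliquot gets plasma, a wash and then probe in buffer. If brightness returns, the epitopes stayed, and if not, I need another gel. A second gets probe, a wash and then plasma. If brightness holds, the optics are fine. Together these would indicate hindered binding, though I must assay leftover free apolipoprotein to exclude competition.

I will report approximate averages for both media and leave uptake by fish cells to a separate experiment.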